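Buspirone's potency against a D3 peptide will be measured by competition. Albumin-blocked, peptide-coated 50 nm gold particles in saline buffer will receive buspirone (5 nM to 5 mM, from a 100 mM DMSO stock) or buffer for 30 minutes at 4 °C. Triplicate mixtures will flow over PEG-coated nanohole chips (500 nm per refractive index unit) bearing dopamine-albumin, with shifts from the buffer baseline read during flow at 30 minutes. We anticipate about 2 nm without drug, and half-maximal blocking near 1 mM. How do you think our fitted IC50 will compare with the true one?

Let's start with what a competition curve assumes: adding drug changes the signal only by changing binding. That works for potent drugs with traces of solvent, or when we wash before reading. Here we have a millimolar competitor, read during flow on a refractometer, against plain buffer.

Could buspirone itself contribute? At 1 mM we have about 0.4 mg/mL, adding roughly 0.00008 refractive index units, or 0.04 nm. That is small beside 2 nm, and PEG should limit sticking, although the albumin could hold a little drug.

The solvent is much larger. Our stock brings 1% DMSO at 1 mM and 5% at 5 mM. Each percent adds roughly 0.0014 units, or 0.7 nm, and PEG cannot prevent a bulk shift.

Now we add the terms, assuming simple competition with a true IC50 of 1 mM. At 0.5 mM, binding gives 1.3 nm and DMSO 0.35 nm, totalling about 1.7. At 1 mM, we get 1.0 plus 0.7, again 1.7. At 5 mM, we get 0.3 plus 3.5, or about 3.8 nm, well above the drug-free signal.

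So we should expect a shallow dip followed by a rise, never reaching half signal, and no meaningful fitted IC50. With the bottom fixed at zero, buspirone will look far weaker than it is, or inactive. Fitting only the dip with a floating bottom could make it look falsely potent. We should hold DMSO constant in every mixture and the baseline buffer, check that binding tolerates 5%, and subtract particle-free blanks at each drug concentration.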